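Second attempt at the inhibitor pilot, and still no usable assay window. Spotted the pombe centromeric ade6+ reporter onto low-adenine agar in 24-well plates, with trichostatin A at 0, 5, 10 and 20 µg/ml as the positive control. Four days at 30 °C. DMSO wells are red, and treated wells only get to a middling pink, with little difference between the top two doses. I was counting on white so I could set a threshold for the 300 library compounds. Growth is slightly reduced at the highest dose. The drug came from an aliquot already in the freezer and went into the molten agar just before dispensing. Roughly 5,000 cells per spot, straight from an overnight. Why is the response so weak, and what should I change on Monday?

The response may be stronger than it looks, so check your strain's native ade6 allele. Full desilencing of otr1R::ade6+ looks nearly white with ade6-M210 but tends to stay pink with ade6-DN/N. Shades vary between labs, so the main change for Monday is to see what full desilencing looks like on your plates, using a clr4 deletion carrying the reporter and the same allele.

Pink may also be about all TSA will give in this format. It inhibits only some of the relevant deacetylases, sparing Sir2, and cells that resilence over four days add pigment to the spot. The plateau at your top doses, with growth starting to suffer, fits either explanation.

The next suspect is lost potency, from an old aliquot or hot agar. Make a fresh DMSO stock, cool the agar to about 50 °C before adding it, and use the plates that day. The inoculum may contribute too, because silencing takes several divisions to decay and a dense spot blends red and pale cells into pink. Try about 100 log-phase cells per well to see individual colonies.

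One plate will separate these. Run old and fresh TSA at 0, 10, 20 and 40 µg/ml with both 100 and 5,000 cells, keeping DMSO constant at 1% or less. Use the remaining eight wells for the clr4 deletion and untreated parent, and photograph on days three to five. If your original conditions match the deletion, TSA was working all along. If only fresh drug matches it, it was the aliquot. If sparse wells show paler or sectored colonies, the spots were hiding the response. If everything treated stays darker than the deletion, you have reached TSA's ceiling. A night at 4 °C deepens the red before final scoring.

You don't need TSA to give white to run the screen. Measure redness from the images, scale it between DMSO and the deletion, and retest compounds more than three standard deviations paler than DMSO. Real hits may well be pink, and wells whiter than the deletion don't mean greater heterochromatin loss, so confirm with ade6 and dg RT-qPCR. Record growth too, since sick cells also look pale.

If the separation is still poor, treat in liquid for five to ten doublings before spotting, or score growth without adenine, where toxicity is much less likely to pass for a hit.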